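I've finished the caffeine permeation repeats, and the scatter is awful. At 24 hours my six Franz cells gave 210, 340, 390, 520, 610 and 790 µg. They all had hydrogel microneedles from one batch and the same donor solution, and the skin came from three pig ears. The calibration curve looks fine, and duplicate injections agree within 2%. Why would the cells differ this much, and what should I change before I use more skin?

My best bet is uneven insertion or arrays lifting, followed by skin differences, then bubbles or leaks. Your assay is unlikely to explain a 44% CV.

First, sort the results by ear. Clustering implicates the skin, while scatter within ears points towards application or assembly. If you kept the skin, stain it with methylene blue and compare hole counts with delivery.

Practise on eight Parafilm layers, using a fixed force, around 30 N for 30 seconds, until penetration is consistent. Then insert into blotted skin on firm backing. Under liquid, a loose weight can let needles lift out, so clamp a rigid open grid over the array, on a spacer ring (initially 0.5 mm) for swelling room, before dosing.

Match skin thickness, reject damaged pieces by electrical resistance, and spread ears across treatments. Use warm, degassed buffer and check for bubbles and donor leakage. Pilot three cells from one ear, aiming for a CV below about 25%. Aqueous donors may need more swelling room, so check the needles finish embedded.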